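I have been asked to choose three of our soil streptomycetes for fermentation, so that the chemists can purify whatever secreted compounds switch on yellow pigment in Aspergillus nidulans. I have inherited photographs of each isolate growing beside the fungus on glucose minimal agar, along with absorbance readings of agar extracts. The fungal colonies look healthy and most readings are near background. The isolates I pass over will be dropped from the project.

My shortlist depends on those low readings meaning that nothing was secreted, and I cannot assume that. Even minimal agar grows a thick mat in which induction hardly shows, perhaps because the inducer is shared among too many cells. I need to repeat the screen with sparse mycelium, which means confining the food to plugs.

For the base, I will pour agar containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, adding no carbon or nitrogen. Each plate gets two opposing 15 mm wells. One takes Aspergillus minimal agar with 1% glucose, 10 mM nitrate and our strain's supplements. The other takes M79 agar, made with 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.

I will spot 1 µL of spores on each plug, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the isolate, and allow about seven days at 30°C. There is no established spacing, so I will try several. I want yellow on the facing side before contact, with the far side pale. If it is faint, I will thin the fungus further before rejecting an isolate.

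Could hunger alone cause colour? A fungus-only plate will tell me. Enriching the base as a precaution would just bring the mat back.

Hidden hyphae could bridge the gap, so I will retest candidates enclosed in dialysis tubing, expecting paler colour. To verify the chemistry, I will cut 1 cm squares across both colonies, extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and check that absorbance at 400 nm tracks orsellinic and lecanoric acid by LC-MS.

Then I can choose. Because this layout rests on qualitative experience with one pairing, I will include Streptomyces rapamycinicus as a positive control and keep the negative isolates frozen.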